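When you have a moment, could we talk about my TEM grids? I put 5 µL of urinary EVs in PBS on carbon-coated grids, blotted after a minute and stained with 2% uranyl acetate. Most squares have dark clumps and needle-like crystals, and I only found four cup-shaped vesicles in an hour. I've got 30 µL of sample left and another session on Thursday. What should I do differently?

The needles and clumps are most likely uranyl phosphate, which precipitates when uranyl acetate meets PBS, so wash with water before staining. The low count probably reflects brief adsorption on hydrophobic carbon.

On Thursday, glow discharge the grids for about 30 seconds and use them within 20 minutes. Apply 5 µL for 10 minutes in a humid chamber, wick from the edge, and touch the grid to three drops of ultrapure water for a few seconds each, without letting it dry. Stain for 30 to 60 seconds with freshly spun or 0.22 µm filtered uranyl acetate, blot and air dry. Without a glow discharger, adsorb for 20 minutes.

First try a washed PBS blank, which costs no sample. If crystals persist, replace the stain. Then make two EV grids, keeping 20 µL in reserve. Stained grids store well, so you can prepare them beforehand.

If they're clean but sparse, apply several successive drops before washing, or concentrate the remainder. Roughly 10^10 particles/mL or more makes searching comfortable. Long filaments with trapped vesicles suggest uromodulin, best tackled with DTT and re-isolation in your next prep.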